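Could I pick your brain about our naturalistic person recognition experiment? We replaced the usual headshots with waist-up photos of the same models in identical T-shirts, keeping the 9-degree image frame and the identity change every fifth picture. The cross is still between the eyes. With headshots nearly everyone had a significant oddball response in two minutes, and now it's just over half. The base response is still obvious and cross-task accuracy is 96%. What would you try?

I'd enlarge the pictures first. In a 9-degree waist-up frame, the head is probably only about 3 degrees tall, which weakens the identity response even with central fixation, while sparing the base response and cross task. Match the eye-to-chin size of your headshots, or make the face itself at least about 7 degrees tall, where detection levels off. You'll need a bigger frame, cropping at the chest if necessary.

To check, give four or five people the original headshots, headshots shrunk to the current face size, and both waist-up sizes. If shrinking reproduces the loss and enlarging reverses it, size is the cause.

If the enlarged pictures still do poorly, suspect shifting head position or the near-identical torsos diluting the change. Align the eyes, centre any size jitter on them, and match poses.

If the 9-degree framing is essential, record six to eight minutes, since halving the signal takes roughly four times the data.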